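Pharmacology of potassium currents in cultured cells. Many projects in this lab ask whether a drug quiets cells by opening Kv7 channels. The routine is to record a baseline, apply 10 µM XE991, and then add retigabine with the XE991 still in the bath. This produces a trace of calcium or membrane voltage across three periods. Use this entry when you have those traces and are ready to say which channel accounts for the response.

Establish how much current the blocker leaves before assigning retigabine another target. At 10 µM, XE991 spares roughly half the current through Kv7.5-containing channels, and retigabine can raise that remainder above baseline. Kv7.4 is mostly blocked and barely recovers.

1. Identify the dominant subunits by quantitative PCR, supported by immunostaining, because blocker potency depends on them.
2. Estimate the unblocked fraction, u = 1/(1 + concentration/IC50), using 1–5 µM for Kv7.1–7.4 and about 60 µM for Kv7.5. Prefer measured inhibition, since the formula can overstate the Kv7.5 remainder.
3. Multiply u by retigabine's fold enhancement at the relevant voltage. A product near or above one means Kv7 could explain reversal.
4. Measure current under voltage clamp in vehicle (Iv), blocker (Ix) and both drugs (Ir), because results are mixed between labs and your cells may differ. Recovery is (Ir − Ix)/(Iv − Ix), with one meaning full rescue.
5. Record voltage with calcium while deepening the block, because true rescue should repolarize cells and then weaken. Suspect another target if the effect survives verified, near-complete block.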